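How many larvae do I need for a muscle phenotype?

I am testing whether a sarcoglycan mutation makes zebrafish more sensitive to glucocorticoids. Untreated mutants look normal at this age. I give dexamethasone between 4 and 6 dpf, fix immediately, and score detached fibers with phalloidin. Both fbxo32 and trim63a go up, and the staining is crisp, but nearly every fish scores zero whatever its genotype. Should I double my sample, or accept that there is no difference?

Best answer: More fish would probably give you more zeros. Atrophy can be under way without detachment, most likely because larvae spend too much time motionless to pull weakened fibers off their anchors. Make them swim before you fix them.

When dosing ends, split every genotype and treatment group in two. Leave half at 28.5 °C and hold the rest at 39 °C for one hour, using equal volumes and a thermometer in the medium. Keep tricaine out until the hour is over, since it stops the movement you need. Then log deaths, anesthetize, fix without delay, and score blind for curled stumps beside gaps. Start with at least 20 fish per group over three independent runs.

This has not been widely validated, so try a spare clutch first. You want a little detachment in drugged wild types and next to none in vehicle. Avoid warming fish before dosing, which can protect them.

Check that your mutants are as active as wild types in the warmth. If they tear with heat and vehicle alone, some of their fragility is unrelated to dexamethasone.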